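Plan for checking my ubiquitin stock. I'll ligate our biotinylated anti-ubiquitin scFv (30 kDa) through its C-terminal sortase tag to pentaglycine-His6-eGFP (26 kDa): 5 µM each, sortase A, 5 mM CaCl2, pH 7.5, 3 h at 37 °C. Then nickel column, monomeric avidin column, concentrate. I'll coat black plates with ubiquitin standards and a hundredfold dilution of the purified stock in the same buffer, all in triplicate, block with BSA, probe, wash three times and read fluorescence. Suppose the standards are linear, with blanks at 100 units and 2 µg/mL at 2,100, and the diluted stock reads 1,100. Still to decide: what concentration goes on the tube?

Let's start with what the reader sees, which is eGFP left in the well after washing. For that signal to track ubiquitin, the eGFP must be joined to a working scFv. Nickel retains the His-tagged eGFP and avidin retains the biotinylated scFv, so the two columns together select the ligated product. Incomplete ligation mainly costs us yield.

We might worry that a 26 kDa label would misfold or obstruct a 30 kDa binder. But both proteins are already folded when we join them under mild conditions, and the C-terminal attachment lies away from the binding loops. If binding or fluorescence were lost, the standards would sit near the blank. Instead they climb linearly to 21 times the blank, and any partial loss of activity affects standards and sample equally.

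Could the stock coat differently from the standards? That would matter if carrier protein or detergent competed for the plastic, or if the surface were saturated. Here we have purified ubiquitin diluted a hundredfold into the same buffer, and its reading falls in the middle of a linear range, so neither is likely. Probe sticking to BSA or plastic is counted in the blank, and a stock with no ubiquitin would read about 100.

So we subtract the blank and get 2,000 units for 2 µg/mL, or 1,000 units per µg/mL. Our sample gives 1,000 net units, which is 1 µg/mL. Multiplying by a hundred, we label the tube 100 µg/mL, or 0.1 mg/mL, which is about 12 µM for untagged ubiquitin.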